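Dear colleague,

When something performs badly, how much belongs to its surroundings? Fruit flies kept in sealed wells can die early if moved only weekly, probably because condensation causes accidents. Some strains tolerate this better than others, so a uniform housing schedule can pass for a genetic difference in ageing.

Or take caspase-8, a protein-cutting enzyme. It cuts the cell-death protein gasdermin E weakly in standard neutral buffer, but much better in mild acid, for reasons unknown. A comparison in standard buffer alone underrates it. In both cases, equal treatment burdens the candidates unequally.

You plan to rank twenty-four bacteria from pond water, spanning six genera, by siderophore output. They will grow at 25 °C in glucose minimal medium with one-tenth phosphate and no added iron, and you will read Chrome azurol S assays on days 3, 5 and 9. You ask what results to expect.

Your medium corresponds to the weekly schedule and the neutral buffer. I expect a ranking that partly reflects a taste for glucose, perhaps with good producers at the bottom. Among soil bacteria, one Pseudomonas can be negative on glucose yet strong on succinate, and one Rhodococcus does nearly the reverse. For pond isolates this is only a suspicion. And whereas all flies can be given the gentler schedule, no carbon source is known to suit every strain.

Before rejecting any, grow each separately on 20 mM glucose and on succinate, adding a 5 mM benzoate series if you can. A reshuffled order would confirm the suspicion. Low phosphate can also depress yield, so try about 70 mM on several isolates, diluting supernatants and blank fivefold in water for the assay. Keep it if it yields more, and rank by each isolate's best titer.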